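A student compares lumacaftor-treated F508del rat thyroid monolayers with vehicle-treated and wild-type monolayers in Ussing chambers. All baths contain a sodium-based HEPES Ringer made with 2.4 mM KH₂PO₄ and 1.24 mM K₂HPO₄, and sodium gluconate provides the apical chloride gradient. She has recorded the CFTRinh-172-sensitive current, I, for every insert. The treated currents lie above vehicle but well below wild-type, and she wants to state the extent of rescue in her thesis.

1. What should she calculate?

She should calculate 100 × I(treated)/I(wild-type) and give the vehicle percentage alongside it.

2. When would the bath make that figure misleadingly small?

It would do so if phosphate or apical sodium were missing. Corrected F508del current can then drop severalfold while wild-type current holds, so the ratio falls too.

3. Does that alter her conclusion?

It does not. Her solutions supplied millimolar phosphate, and her gradient preserved apical sodium. She can report partial rescue as measured, with no need to repeat or adjust anything.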